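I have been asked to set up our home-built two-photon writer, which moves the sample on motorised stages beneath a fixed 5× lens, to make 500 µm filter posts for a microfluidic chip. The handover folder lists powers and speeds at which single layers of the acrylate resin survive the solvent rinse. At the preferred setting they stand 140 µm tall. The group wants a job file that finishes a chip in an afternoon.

My first thought is five layers 90 µm apart, since (N − 1)s + h gives 4 × 90 + 140 = 500 µm. But that assumes the joints withstand the rinse. Probably only the core of each long voxel cures firmly, so overlapping layers can still shrink, buckle or wash off. The usable step could be about a fifth of what one layer suggests. That ratio rests on one resin and lens, so I need to measure ours.

I will write 100 × 100 × 500 µm blocks at steps of 10–100 µm, in 10 µm increments, at several powers and speeds from the folder. Line spacing, surface treatment and development will match the chip. From side views I will score survival and shape, plot measured over design height, and take the widest step that reliably gives sound blocks near 1.

If blocks fail, I will shrink the step, since neither more power nor slower travel is likely to mend them. To meet the afternoon target, I will then speed up the stages as far as blocks stay sound. Finally, I will compare real posts before and after rinsing.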